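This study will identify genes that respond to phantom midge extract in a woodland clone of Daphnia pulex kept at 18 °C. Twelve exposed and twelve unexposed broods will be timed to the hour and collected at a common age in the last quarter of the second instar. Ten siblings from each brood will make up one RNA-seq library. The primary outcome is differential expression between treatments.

Because synchronized broods can still divide into molt sub-stages that overshadow the cue, a treatment-only model could report uneven staging as a response. We will therefore assign sub-stages from expression clusters and the premolt markers kkv and nvd1, then tabulate them by treatment. Contrasts will be confined to sub-stages with both groups replicated, and exclusions will be reported.

Residual phase will be scored as the first principal component of the variance-stabilized marker counts. Provided scores overlap between groups, a likelihood-ratio test will assess adding treatment to a phase-only count model.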